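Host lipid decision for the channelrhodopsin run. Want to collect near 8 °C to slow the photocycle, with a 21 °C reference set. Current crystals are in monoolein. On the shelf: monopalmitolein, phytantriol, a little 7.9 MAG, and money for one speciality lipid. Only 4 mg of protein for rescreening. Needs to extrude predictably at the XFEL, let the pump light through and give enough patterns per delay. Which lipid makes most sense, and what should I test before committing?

I'd choose 7.9 MAG and spend the money on more of it, once your existing stock has given crystals. It was designed for low-temperature work and can stay cubic down to around 6 °C, whereas monoolein is only metastable below about 17 °C and may crystallise during extrusion. Use the same host at both temperatures so that lipid effects don't confound the comparison.

Monopalmitolein is the runner-up and worth screening alongside, though check its margin at 8 °C in your precipitant. If neither gives crystals, grow them in monoolein and blend in 7.9 MAG before loading, starting near 30% of the lipid and checking that they survive. I'd leave phytantriol until last, as it is the biggest chemical departure from your working condition.

Start with protein-free blanks made with your real precipitant. Hold them at 5, 8 and 21 °C for a day or two, then look between crossed polarisers, or use SAXS if available. Extrude the survivors cold through the actual nozzle, and measure the speed on video, since a stuttering stream spoils the delays and lets pump shots overlap. Match the chamber conditions too, because vacuum adds cooling.

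Even a host that stays cubic can stiffen when cold, extruding wider and forming lumps under the X-ray pulses. That can give more indexed patterns despite more overlaps, but may make illumination and timing uneven. Your lipid may behave differently, and offline tests understate the effect, so check width, speed and indexed yield with the beam on at both temperatures.

Once the blanks pass, spend about 0.5 mg on plates around the current condition and 0.5 mg on syringe trials. The remaining 3 mg makes roughly 300 µL of phase from a 25 mg/mL stock. At 30 Hz and 1 µL/min, with 10% of shots indexing, 25,000 patterns consumes about 140 µL, and weak difference signals can need twice as many. You will therefore need another prep for a delay series with dark data at both temperatures.

Clear cubic phase transmits visible light well, so turbidity and absorption within the crystals matter more than lipid identity. Aim for dense crystals around 10 to 20 µm, preferably thin plates, with a 50 to 75 µm nozzle and a pump spot that covers the measured stream width. Before fixing the delays, measure the photocycle in crystals in the final lipid at both temperatures, and at the beamline check interleaved dark frames against a true laser-off run.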